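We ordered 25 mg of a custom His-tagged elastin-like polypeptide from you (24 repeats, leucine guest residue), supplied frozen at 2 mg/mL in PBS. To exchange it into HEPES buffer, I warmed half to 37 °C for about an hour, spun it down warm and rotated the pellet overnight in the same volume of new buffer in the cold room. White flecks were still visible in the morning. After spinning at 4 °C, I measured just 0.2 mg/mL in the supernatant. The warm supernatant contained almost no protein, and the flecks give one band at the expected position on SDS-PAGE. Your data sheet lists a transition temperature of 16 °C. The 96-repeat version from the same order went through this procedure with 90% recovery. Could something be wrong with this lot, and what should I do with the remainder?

A faulty lot is possible, but it is more likely that the protein formed persistent aggregates during the warm hour and pelleting. Short leucine ELPs can stay aggregated far below their transition temperature, especially above roughly 0.4 mg/mL, even when longer versions like your 96-repeat redissolve readily. Your results put about 90% of the protein in the flecks, so please keep them, as they are probably recoverable.

This behaviour and its remedy do not hold everywhere, so test a small portion first. Suspend it in ice-cold HEPES buffer below 0.4 mg/mL and bath sonicate for 30 minutes, replenishing the ice, since dilution alone may not be enough. Spin cold and measure the supernatant. If recovery is good, scale up to about 30 mL for all the flecks. If it is partial, add cold buffer and sonicate again.

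The His tag also has more influence on a short chain, so the other candidates are a buffer pH near its isoelectric point, or trace metal linking the tags. If sonication fails, put small portions of flecks on ice for an hour or two in water, in your HEPES buffer with 5 mM EDTA, and in buffer alone. Clearing only in water points to salt or pH, and clearing only with EDTA points to metal. Scale up whichever works.

If none does, dissolve the flecks in cold 6 M guanidine hydrochloride or fresh 8 M urea, then dialyse stepwise into cold HEPES buffer below 0.4 mg/mL. There is no folded structure to restore, but check that it stays dissolved after a cold spin.

For the untouched half, skip the heating, and remember that room temperature is above its transition. Thaw and bath sonicate it on ice, as concentrated frozen stocks can already contain aggregates. Dilute below 0.4 mg/mL if your experiment allows, and dialyse at 4 °C against prechilled buffer, using a 3.5 kDa membrane and three changes of at least 100 volumes. A chilled desalting column is quicker if you need it the same day. Try 100 to 200 µL first, measure the concentration after a cold spin, and freeze the finished material in aliquots.

If that stock stays cloudy in its original PBS after sonication on ice, or precipitates during the cold exchange even when dilute, send us the lot number and your buffer composition and pH so that we can investigate the lot and discuss replacement.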